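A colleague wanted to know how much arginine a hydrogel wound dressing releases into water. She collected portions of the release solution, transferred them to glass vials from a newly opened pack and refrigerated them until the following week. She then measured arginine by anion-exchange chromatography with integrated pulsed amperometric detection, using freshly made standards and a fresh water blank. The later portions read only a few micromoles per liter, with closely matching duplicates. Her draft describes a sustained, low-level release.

The sustained release is not yet established, because the vials could account for much of that signal. Arginine is hardly retained in this separation, and even pure water in unwashed glass can produce an overlapping peak. It grows during refrigeration, so her fresh blank and standards would miss most of it. Matching duplicates do not help, since both would carry the same addition.

She should hold pure water in vials from that pack for the same time and at the same temperature, alongside water in polypropylene, and compare both with fresh blanks. If the stored glass blank corresponds to an arginine concentration b, a sample truly containing C reads about 100 × b/C percent high. Staying below 5% requires C above 20b.

A week in glass can contribute roughly 2 to 3 µmol/L, comparable to her late readings. That figure has little replication behind it, so her own blanks must decide. If they fail, she should repeat the collection with polypropylene throughout, including an extract of arginine-free dressing to reveal other early peaks.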